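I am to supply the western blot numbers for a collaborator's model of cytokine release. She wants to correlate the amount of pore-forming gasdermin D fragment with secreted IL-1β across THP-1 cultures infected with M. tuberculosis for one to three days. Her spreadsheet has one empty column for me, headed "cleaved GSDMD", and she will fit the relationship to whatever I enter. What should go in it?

Antibodies detect GSDMD pieces whether or not they are the canonical fragment. These cultures give two at 30–32 kDa, both seen by two antibodies, and only the upper matches it. Pooling them could distort her slope.

Every gel therefore gets differentiated THP-1 cells treated with LPS (100 ng/mL, 4 hours), then nigericin (20 µM, 30 minutes). Only the band level with that reference goes in her column. The lower band's activity is undetermined, so I'll add a column headed "unassigned" and ask her to report whether including it changes the fit.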